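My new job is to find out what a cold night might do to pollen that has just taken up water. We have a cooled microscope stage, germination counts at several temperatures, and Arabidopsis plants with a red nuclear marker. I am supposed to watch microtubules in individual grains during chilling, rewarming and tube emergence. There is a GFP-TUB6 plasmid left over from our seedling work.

I need visible filaments before cooling, or I could mistake poor labelling for cold damage. Tagged tubulin is largely diffuse in these grains, even with pollen isoforms and native promoters, and EB1 won't rescue me. I'll build LAT52::mEGFP-MBD, tagging the MAP4 microtubule-binding domain at its N-terminus, in green because our nuclei are red. It should label both grains and tubes. I'll keep a moderate homozygous expresser and confirm normal germination, growth and seed set. Not every lab gets the same outcome, so I'll check both stages against antibody-stained wild type and reject over-bundled lines.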